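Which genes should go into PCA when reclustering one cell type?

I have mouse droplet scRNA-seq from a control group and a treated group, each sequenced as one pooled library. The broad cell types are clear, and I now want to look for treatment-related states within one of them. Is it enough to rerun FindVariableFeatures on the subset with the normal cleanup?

Most people drop mitochondrial, ribosomal, sex and dissociation genes, but that catches only familiar categories. Cmss1 and Cdk8 belong to none of them, yet can rise across an entire library and split your subset by sample. Misassigned ribosomal RNA reads are a plausible but unconfirmed explanation.

Go back to the full object and compare libraries within every major cell type. Look for genes changing at least twofold in the same direction throughout. Spare coherent pathways, which could reflect treatment, and save the unrelated stragglers as `suspects`. With your normal exclusions in `usual`, run this on the subset before scaling and PCA:

```r
omit <- c(usual, suspects, "Cmss1", "Cdk8", "Gm42418", "Malat1")
sub <- FindVariableFeatures(sub, nfeatures = 3000)
VariableFeatures(sub) <- head(setdiff(VariableFeatures(sub), omit), 2000)
```

Make sure your reference uses those symbols. The evidence is observational and some datasets are unaffected, but omitting them costs little unless you study them. Compare the clusters with and without this step. A real state should keep its markers, although only replicate libraries can firmly tie it to treatment.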